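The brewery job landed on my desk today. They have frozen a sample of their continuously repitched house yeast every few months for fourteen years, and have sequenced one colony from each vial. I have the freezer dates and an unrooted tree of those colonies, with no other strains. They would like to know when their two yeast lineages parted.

Nothing here tells me where the root is. My habit would be rtt followed by node.dating, but root-to-tip regression ignores shared ancestry and can misplace the root even with a perfectly steady clock. Branch durations would then be bent to fit that mistake, possibly at the very split they care about. TreeTime's rerooting has the same weakness. I'll let the dating fit choose the root instead, converting branch lengths to substitution counts and running `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`. Either treedater or LSD with root search on would also serve.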